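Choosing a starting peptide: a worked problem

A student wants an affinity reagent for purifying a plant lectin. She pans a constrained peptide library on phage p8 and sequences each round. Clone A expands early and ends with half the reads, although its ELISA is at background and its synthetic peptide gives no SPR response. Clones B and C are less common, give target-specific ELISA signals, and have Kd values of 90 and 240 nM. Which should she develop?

Repeated selection of multivalent phage can enrich interactions too weak to register in ELISA or SPR. This matters when even the best hits bind at tens of micromolar or worse. An early, dominant clone with negative assays then deserves a provisional place as a parent, with competition tests, mutational mapping and diversification of its untouched loops on p8.

Here, however, B and C already bind in the nanomolar range. The student has suitable parents and should choose them in the ordinary way. Clone A could be a feeble binder or a fast grower, but she has little to gain by finding out.

She should transfer B and C to monovalent p3 and check that their ELISA signals exceed twice background. She can then softly randomize their binding loops, using 70% of the parental nucleotide and 10% of each alternative, which changes about half the residues. Monovalent selection removes the avidity that would obscure differences between good binders. Finally, she should measure several descendants by SPR as folded synthetic peptides, since similar ELISA signals can conceal very different affinities.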